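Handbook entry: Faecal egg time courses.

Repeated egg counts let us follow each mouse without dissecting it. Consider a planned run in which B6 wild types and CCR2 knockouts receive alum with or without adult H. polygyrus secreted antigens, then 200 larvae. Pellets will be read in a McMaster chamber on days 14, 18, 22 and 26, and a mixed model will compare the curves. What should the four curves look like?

Pilot for survival before scheduling collections, because you should expect only three curves. Knockouts given alum alone die or require culling with intestinal bleeding at days 7–9, before the first sample. Alum-only wild types should shed eggs, while both vaccinated groups clear luminal worms and should shed few or none.

1. Challenge a few knockouts from each treatment alongside co-housed wild-type littermates. Watch them for two weeks with humane endpoints, especially on days 6–10, to learn who can supply pellets.
2. If only unvaccinated knockouts sicken, compare the two vaccinated curves, using alum-only wild types to verify infection. A mixed model cannot recover a group with no observations.
3. If you need the fourth curve, test whether fewer larvae in all groups prevents deaths. Earlier pellets will not help, as the worms are not yet laying.
4. Examine the lumen and gut wall at the end, since egg counts miss live worms in tissue.
5. Plot survival beside egg output, so readers can see which animals each curve represents.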